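A small drop in leghemoglobin transcripts after nitrate feeding might suggest that these root nodule genes hardly respond. However, the low nitrate in many legume growth solutions has already turned them down. In general, an effect is underestimated when the reference sample has had part of the treatment.

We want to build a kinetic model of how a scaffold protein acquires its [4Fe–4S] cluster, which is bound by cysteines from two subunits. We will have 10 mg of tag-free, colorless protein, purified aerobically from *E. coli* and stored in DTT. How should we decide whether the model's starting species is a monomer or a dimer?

Here too, the reference material comes from surroundings that could imitate the treatment, leaving the real treatment apparently little to do.

| Role | Nodules | Scaffold |
|---|---|---|
| Intended input | Added nitrate | Bridging cluster |
| Background input | Routine nitrate | Probably a stray metal |
| Altered baseline | Partly repressed | Already paired |
| False inference | Weak response | Dimer forms first |

Nitrate can simply be omitted, but expression hosts need metals, so these must be removed afterwards.

A cluster-free scaffold can purify entirely as a dimer even when its metal-free form is monomeric. Choose the starting species only after three tests.

- Chelate overnight at room temperature with 100 mM dipicolinic acid in 25 mM MOPS, pH 7.0, and compare with untreated protein by gel filtration.
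- Size a folded mutant with alanines replacing the bridging cysteines.
- Remove the chelator and restore the cluster anaerobically.

Start from a monomer if stripping and mutation each give one, and only the wild type then forms colored dimers.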